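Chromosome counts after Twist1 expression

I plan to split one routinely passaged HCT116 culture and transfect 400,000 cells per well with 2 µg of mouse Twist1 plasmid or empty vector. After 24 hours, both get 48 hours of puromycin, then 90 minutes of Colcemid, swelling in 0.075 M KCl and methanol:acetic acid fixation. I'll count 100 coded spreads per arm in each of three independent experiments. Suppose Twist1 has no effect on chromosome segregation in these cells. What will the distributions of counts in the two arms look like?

Let's draw the starting population first. HCT116 is mismatch-repair deficient but chromosomally quite stable, so we sketch a sharp peak at about 45. We add a shoulder below it, partly from chromosomes lost during spreading, a smaller one above it, and a few near-tetraploid cells around 90.

Now suppose we wrongly concluded that Twist1 changes the counts, although selection worked and the slides were coded. Where could that have come from? We might suspect drift during passaging, leaving a stock with an unexpected mode or several subclones. But we split one culture, so both arms inherit the same mixture. To separate them, a subclone would have to expand substantially in just one arm within three days, or roughly three to four divisions at most. That needs a strong interaction between Twist1 and karyotype, which is unlikely. Drift could move both peaks together, so we take our baseline from the matched vector arm.

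Working back from the microscope, we also have a step that coding cannot protect. If Twist1 made cells more fragile during swelling and dropping, we could lose more chromosomes from those spreads. To show up in 300 spreads per arm, that would need to add roughly five to ten percentage points of low counts. We have little reason to expect this from a brief transfection with identical processing, and it would give losses without matching gains. Transfection and puromycin stress are shared, while 90 minutes of Colcemid mainly collects cells whose chromosome number was already set.

So we expect two essentially overlapping distributions, each with a mode at about 45, most counts within a chromosome or two of it, a somewhat heavier low tail and occasional polyploid spreads. Both will have some non-modal cells, but their proportions should differ only by sampling and preparation noise, with no consistent excess in the Twist1 arm.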